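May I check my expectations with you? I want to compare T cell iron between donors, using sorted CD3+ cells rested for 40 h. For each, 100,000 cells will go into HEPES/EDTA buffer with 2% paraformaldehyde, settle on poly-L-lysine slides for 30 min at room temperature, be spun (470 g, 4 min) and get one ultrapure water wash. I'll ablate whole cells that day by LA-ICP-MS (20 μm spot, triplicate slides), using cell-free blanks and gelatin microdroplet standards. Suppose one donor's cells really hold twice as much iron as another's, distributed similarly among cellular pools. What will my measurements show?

My first concern is that fixation makes membranes leaky, so EDTA and the water wash could remove loosely bound iron, while ferritin and haem proteins mostly stay crosslinked in place. Would that loss cancel? With similar pool distributions and identical handling, both donors should lose about the same fraction. If each retains 70%, for example, the ratio is still two. Erasing the difference would require the richer cells to retain only half as large a fraction, and nothing here suggests that. EDTA should also be in vast excess over cellular iron, so it will not run out for one donor.

Next I consider calibration. Gelatin may not ablate exactly like a cell, but any response difference multiplies both results equally. A 20 μm spot comfortably covers a resting T cell of roughly 7 μm. Slide background is additive and would compress the ratio, but the cell-free blanks allow its subtraction.

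I therefore expect about twice as much iron per cell in the richer donor, comparing blank-subtracted means or medians, with broad and probably overlapping single-cell distributions. The absolute amounts may underestimate those in living cells, so I would report them as iron retained after fixation.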